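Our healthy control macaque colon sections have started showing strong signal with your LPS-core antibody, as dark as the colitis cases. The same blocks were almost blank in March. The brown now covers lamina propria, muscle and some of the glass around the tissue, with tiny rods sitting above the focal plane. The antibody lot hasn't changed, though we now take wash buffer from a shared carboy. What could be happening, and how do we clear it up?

My best bet is bacterial growth in the shared carboy. Rods above the focal plane and brown on bare glass point to material deposited after sectioning, and your antibody will detect both Gram-negative contaminants and the LPS they shed. The next suspects are the flotation bath, especially if these sections were freshly cut, and an old bottle of block or diluent.

For a quick check, spin about 50 mL from the carboy tap at 3,000 g for 15 minutes and Gram stain the sediment. Then stain adjacent control sections with carboy buffer or fresh buffer, using fresh block and diluent for both. Give each arm an unused blank slide and a no-primary section. If only the carboy arm stains, particularly its blank, you have your source. If both sets of tissue have rods but the blanks are clean, suspect the bath, and confirm with a spare section cut in March if you have one. Brown without primary means you should also check the peroxidase block and detection reagents.

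Make your own buffer with fresh ultrapure water in new or endotoxin-free bottles, adding Tween on the day. Replace everything prepared from the carboy, including retrieval solution and working antibody, and open a clean primary aliquot. Autoclaving alone won't help, because dead bacteria and LPS still stain. Scrub, bleach and thoroughly rinse the jars and carboy, replace its tap and tubing, and warn the other users. Clean the flotation bath and refill it daily. Avoid azide in the wash, since it inhibits HRP.

Recut the affected slides, as the deposits won't wash off reliably, but the blocks should be fine. If fresh sections and reagents still give background, try bottled endotoxin-free water, since purifiers can grow biofilm too.

Resume once a healthy control looks as it did in March and a colitis case remains positive. Repeat anything scored since the buffer switch, including the colitis cases, and keep a blank slide in every run.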